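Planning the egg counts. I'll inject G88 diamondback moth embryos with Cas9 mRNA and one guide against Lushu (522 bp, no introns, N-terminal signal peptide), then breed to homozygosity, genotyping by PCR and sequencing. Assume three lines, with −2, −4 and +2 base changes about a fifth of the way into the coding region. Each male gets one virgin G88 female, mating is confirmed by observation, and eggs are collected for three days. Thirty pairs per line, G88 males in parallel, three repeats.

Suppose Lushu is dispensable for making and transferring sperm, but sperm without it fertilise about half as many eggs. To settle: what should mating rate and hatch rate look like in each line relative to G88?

The prediction depends first on whether these alleles really remove Lushu function. An intronless transcript may escape nonsense-mediated decay, so mutant RNA could persist. However, −2, −4 and +2 all shift the reading frame, at roughly codon 35 of 174, leaving the signal peptide and only a short stretch of native sequence. There is no exon to skip, and restarting translation downstream would give a fragment without the signal peptide needed to enter the secretory pathway. Masking the phenotype would take substantial functional protein, which is unlikely by any of these routes.

The other question is whether reduced fertilisation will show up as reduced hatch. It would be hidden if females withheld unfertilised eggs, but eggs are fertilised as they are laid, and mated moths lay them whether or not fertilisation succeeds. With copulation and sperm transfer intact, the stimulus to lay should be largely preserved.

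Expect mating rate to be about the same as G88 in all three lines, and hatch rate to be about half the G88 value in each, with no meaningful ranking among the alleles. For illustration, if G88 gives 90% hatch, the mutants should give roughly 45%. Total eggs laid should be similar. Calculate hatch per confirmed mated female, allowing the last eggs time to hatch, and expect the extra failures to show no embryonic development.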